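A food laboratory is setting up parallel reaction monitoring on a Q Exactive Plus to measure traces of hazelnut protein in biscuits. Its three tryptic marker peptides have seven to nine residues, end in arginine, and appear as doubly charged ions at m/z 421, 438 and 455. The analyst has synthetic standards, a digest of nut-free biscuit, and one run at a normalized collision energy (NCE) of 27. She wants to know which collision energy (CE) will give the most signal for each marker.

**1. What would a quick search around the customary setting get wrong?**

It would probably pick the best of several excessive energies. For doubly charged ions, CE ≈ NCE × (m/z ÷ 500) × 0.9, so NCE 27 converts to about 20-22 here. On this instrument, peptides like these usually do best at a direct CE of 10-12, about half as much. Even subtracting a few units overshoots. The likely reason is that short peptides with a mobile proton cleave easily, so further energy mostly destroys useful fragments.

**2. How should she run and interpret the search?**

She should start at direct CE 10, the lowest allowed setting, and add 2 per injection until signal clearly falls. For each peptide, she should plot the peak areas of roughly the ten strongest fragments, individually and summed.

She should not count on seeing a rise before the fall. A curve that only declines is normal for such peptides. She should report its maximum as lying at the instrument limit, because the true optimum could be lower. If she also wants to test NCE, it needs a separate series, since the conversion is only nominal. Direct CE usually gives the higher signal.

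**3. What remains before she adopts the settings?**

She should spike the standards into the biscuit digest, because the strongest fragments often suffer interference in matrix. She then chooses a clean quantifier ion and reselects CE from that ion's own curve, keeping enough qualifier signal to check ion ratios. Finally, she compares her settings against NCE 27 in triplicate.

Her own curves decide the matter, because the expected range rests on limited evidence and an individual peptide may prefer more energy. She should not assume that it holds for triply charged, lysine-terminated or modified peptides, or for another instrument model.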